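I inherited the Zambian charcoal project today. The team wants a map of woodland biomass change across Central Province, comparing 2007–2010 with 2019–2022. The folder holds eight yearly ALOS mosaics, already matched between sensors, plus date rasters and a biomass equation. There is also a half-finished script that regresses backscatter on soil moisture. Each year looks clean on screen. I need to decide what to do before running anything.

Clean single years tell me little, because offsets between orbital paths often emerge only in differences. Finishing that script may not help either. The provider has already adjusted these images, which is probably one reason stripes can bear so little relation to moisture.

What would give a bad acquisition away? It should look odd against most years from the other period. So I need all 16 cross-period maps of annual percentage change, using hectare pixels and linear power.

I'll cut them into path combinations by date gap, inside overlapping 240 by 90 km windows. For each piece I want both outer quartiles and the share of wooded pixels above the all-pair median. Anything beyond the local 10th–90th percentiles gets flagged, and a majority of flags masks it from that pair.

Then each year enters its period's mean in proportion to its unmasked pairs. I'll weight dates identically, convert to biomass and annualise the difference.

I don't know how much accuracy this buys, so I'll check that seams weaken while known charcoal clearings stay. Four uniformly wet years would still fool me.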